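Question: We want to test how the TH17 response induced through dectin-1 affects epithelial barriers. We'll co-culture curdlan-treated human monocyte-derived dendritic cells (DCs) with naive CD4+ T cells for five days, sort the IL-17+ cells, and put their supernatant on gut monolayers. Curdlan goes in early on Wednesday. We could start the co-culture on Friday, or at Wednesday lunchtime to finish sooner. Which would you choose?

Best answer: Your options introduce the responding cells at very different points in their partners' activation. When a signal needs several rounds of gene expression, cells introduced early can be set on another course before it exists. Everything made from those cells then carries the difference.

In this system the late signal is active TGF-β, which holds down IFN-γ and takes many hours to appear. Its absence is the probable reason that a lunchtime start gives IFN-γ in about three of every four IL-17+ cells, compared with one in five after two days. IFN-γ itself loosens epithelial junctions, so you could blame dectin-1-induced TH17 cells in general for leakiness that depends on when you mixed the cultures.

Choose Friday for your main preparation, since the length of DC priming can switch which TH17 type predominates. Keep a small 3 h arm from the same donors, with and without active TGF-β1 at 20 ng/ml, and stain all arms for both cytokines before collecting supernatants. If missing TGF-β explains the difference, the supplemented cells should resemble Friday's. Make that comparison before ascribing IFN-γ co-production, or any barrier damage that follows, to the stimulus.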